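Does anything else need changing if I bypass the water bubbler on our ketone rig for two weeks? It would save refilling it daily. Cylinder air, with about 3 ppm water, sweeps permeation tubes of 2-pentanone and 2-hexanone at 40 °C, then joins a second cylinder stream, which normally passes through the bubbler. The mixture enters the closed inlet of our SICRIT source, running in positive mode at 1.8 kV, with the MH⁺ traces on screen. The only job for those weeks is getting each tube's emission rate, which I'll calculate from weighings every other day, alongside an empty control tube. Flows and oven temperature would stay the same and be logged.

Water from the bubbler is a reagent in the source as well as a humidifier. It feeds the protonated water clusters that help make MH⁺, so dropping to about 3 ppm could change the ketone signals and the balance of dimers, fragments and other ions. With a closed inlet, room air won't make up the difference. I would expect the traces to shift, perhaps substantially, and to drift while the lines dry. But the emission rates come from mass lost over time, and no ion intensity enters that calculation.

What matters, then, is whether the bubbler does anything to the tubes themselves. They sit in the first stream, which is already dry cylinder air, and the humidified stream joins downstream. Their surroundings therefore stay the same, with no new drying of the polymer to masquerade as ketone loss. Any moisture picked up during trips to the balance is the same as before, and the empty tube tracks that along with other handling effects.

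The bubbler also adds a little flow resistance, but that sits in the second branch, upstream of the junction. With flows held constant, removing it should barely alter the pressure around the tubes. Permeation is driven by the ketone's vapor pressure and the permeability of the wall, both governed mainly by temperature, and the oven remains at a logged 40 °C. Evaporative cooling in the bubbler likewise affects only gas that never passes over them.

Drier tubing downstream might adsorb more ketone, but material lost there has already left the tube and is counted by the balance regardless. Nor do I see a hardware concern, since a dielectric barrier discharge runs readily in dry air and the source will still receive its usual flow. Static during weighing depends chiefly on the tube's handling and the balance room, neither of which changes.

The one quantity wanted from these two weeks is independent of the humidity being removed. I would bypass the bubbler and carry on with the weighings as planned, with nothing else changed.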